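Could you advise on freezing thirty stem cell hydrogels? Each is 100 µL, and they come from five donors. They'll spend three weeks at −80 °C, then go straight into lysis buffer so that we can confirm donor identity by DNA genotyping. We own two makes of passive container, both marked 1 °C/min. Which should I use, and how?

Frozen gels usually make me ask whether apparent survival will translate into function, since mere presence is a poor guide when more must follow. In mice given a gut bacterial transplant after antibiotics, total numbers recover before the donor community is established. With gels, similarly marked containers can vary threefold in cooling time, and cells that look alive the next day may later stop growing, secrete poorly or die.

But that matters only if the cells have something left to do. Yours will be lysed at once, and their genotype won't depend on how quickly they cooled. Use whichever container is free, label the vials by donor, freeze them as usual, and extract the DNA on thawing.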